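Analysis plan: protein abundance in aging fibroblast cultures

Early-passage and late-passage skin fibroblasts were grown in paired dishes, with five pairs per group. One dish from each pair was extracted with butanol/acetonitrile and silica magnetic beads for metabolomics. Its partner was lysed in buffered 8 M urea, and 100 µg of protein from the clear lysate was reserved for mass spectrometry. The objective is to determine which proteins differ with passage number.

Each lysate will be diluted to 1 M urea before enzyme is added, because trypsin works poorly in concentrated denaturant. Reduction and alkylation with 5 mM TCEP and 20 mM chloroacetamide will precede this dilution. Standard trypsin will then be used at 1:50, pH 8, overnight at room temperature, followed by acidification and desalting.

Those conditions can sacrifice around a fifth of identifications when the substrate is protein aggregated on silica by butanol/acetonitrile. Such material calls for heat-stable rapid trypsin at 60 °C for 40–60 minutes. In this design, however, beads touched only the metabolomics dishes. The protein to be measured is in solution, so conventional digestion is appropriate and will be retained.

Equal peptide loads will be acquired in random order. Sample quality will be assessed primarily from identification counts, sequence coverage and replicate agreement, with missed cleavages recorded as a secondary measure. Normalized log intensities will be compared between passage groups, controlling the false discovery rate at 5%.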